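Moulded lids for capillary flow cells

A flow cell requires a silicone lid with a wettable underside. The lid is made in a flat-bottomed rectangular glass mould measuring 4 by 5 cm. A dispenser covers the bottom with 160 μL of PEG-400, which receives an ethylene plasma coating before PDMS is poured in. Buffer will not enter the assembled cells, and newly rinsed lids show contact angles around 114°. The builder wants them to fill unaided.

Most people would first lengthen the coating step, but the mould holds 80 μm of liquid. Skins on more than about 50 μm tend not to transfer, probably because their folds hang clear of the supporting glass.

Aim instead for 20–30 μm. Weigh the mould after Ar/O2 activation, flood it with 2 g of PEG, and drain it inverted at about 35° under vacuum. Begin with an hour, adjusting until weighing shows 44–68 mg left, and then coat it. Evidence for other vessel shapes is lacking, so check one lid's wetting before assembly.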